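An intact molecule can do less than its own pieces, because one region may suppress what another could manage alone.

Consider a mammalian receptor's outer portion displayed on yeast. Keeping a short water-repelling stretch from beside the membrane can sharply reduce the amount reaching the surface, probably through aggregation inside the cell. Removing it improves display. The general point is that the longest construct sets no upper limit.

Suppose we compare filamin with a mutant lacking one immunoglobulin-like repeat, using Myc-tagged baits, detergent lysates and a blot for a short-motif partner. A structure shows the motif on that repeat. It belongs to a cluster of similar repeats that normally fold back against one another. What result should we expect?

The target has both a function and contacts with its neighbours. Removing such a part can release activity as well as destroy it.

| Yeast display | Filamin pulldown |
|---|---|
| Untrimmed receptor | Folded wild-type |
| Interfering stretch | Deleted repeat |
| Remaining receptor | Other possible sites |
| Better display | Possibly more partner |

The match is incomplete, because the repeat also binds. Loss and gain therefore compete, and a net gain could be mistaken for evidence against the structure.

Be prepared for recovery above wild-type. This can happen in talin when a proven binding domain is deleted, perhaps because hidden sites emerge. For filamin, a masked baseline is a suspicion to check. Compare the baits in three experiments, normalised to the amount captured, and test neighbouring repeats as separate fragments. If the deletion retains or gains binding, the fragments bind, and a motif mutation abolishes that binding, infer additional sites and keep the original structure.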